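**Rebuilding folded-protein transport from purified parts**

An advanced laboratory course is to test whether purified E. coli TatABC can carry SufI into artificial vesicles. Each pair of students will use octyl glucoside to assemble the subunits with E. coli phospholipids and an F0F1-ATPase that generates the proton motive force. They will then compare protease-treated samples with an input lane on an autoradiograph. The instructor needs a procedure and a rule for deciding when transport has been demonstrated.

The reagent to secure before the course begins is purified MPIase. Vesicles assembled from octyl glucoside with only TatABC, phospholipids and ATPase lack this glycolipid and are essentially inactive. Substituting an extract of active membranes does not solve the problem. Supplying MPIase does, raising transport to about the low level that inverted membrane vesicles achieve.

**Assembly.** Dissolve 13 mg of E. coli phospholipids in 5% octyl glucoside and stir with 200 mg of Bio-Beads. Add 1 µM Bacillus PS3 F0F1, 100 µg of TatB, 100 µg of TatC, and either 100 or 1,000 µg of TatA, the higher amount giving a small gain. Mix at 4°C for three hours or more, take out the beads, and collect the vesicles by centrifugation.

**Supplementation.** Combine the proteoliposomes 4:1 with liposomes containing MPIase and diacylglycerol, calculated to leave each at 5% relative to final phospholipid. Put the mixture through three cycles of freezing, thawing and sonication, followed by extrusion through 0.4 µm pores. Make a matching fusion without MPIase as a negative control, since diacylglycerol alone cannot restore activity.

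**Reaction.** Add labeled SufI precursor, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, and hold at 37°C for 45 minutes. Follow with 0.5 mg/mL proteinase K at 25°C for 20 minutes. A twin-lysine signal tests specificity, a protonophore tests energy dependence, and vesicles without TatABC reveal background. Digestion with detergent shows whether protection depends on a membrane.

**Interpretation.** Students may expect transported SufI to shift to its mature size, as it does in cells, but reconstituted vesicles can leave the signal peptide attached. Have them add together all protected SufI, whatever its processing state. They should report transport when that total in the MPIase sample stands above the negative controls and is abolished by digestion with detergent.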